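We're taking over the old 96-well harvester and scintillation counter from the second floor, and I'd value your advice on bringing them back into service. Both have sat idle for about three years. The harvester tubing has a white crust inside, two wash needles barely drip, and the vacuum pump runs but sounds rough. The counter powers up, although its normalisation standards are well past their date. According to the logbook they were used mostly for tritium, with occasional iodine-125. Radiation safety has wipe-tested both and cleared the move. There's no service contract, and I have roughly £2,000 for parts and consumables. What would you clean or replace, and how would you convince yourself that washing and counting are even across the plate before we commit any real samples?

I'd test the counter first, since a failed detector could exceed your budget.

1. Run blanks and borrowed, in-date standards. Old tritium standards need decay correction (half-life 12.3 years), and their scintillant may have deteriorated. If it counts reliably, price replacements and renormalise.

2. Replace the harvester tubing and seals. The crust is probably buffer salt, but external wipes don't clear the internals, so agree handling and disposal with radiation safety. The iodine-125 has decayed, whereas most tritium remains.

3. Flush with warm deionised water. Soak or sonicate blocked needles, clear them with fine wire, and replace any that stay slow.

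4. Change the pump oil, or fit a diaphragm or vane kit, and renew the trap filter. Reserve about half your budget in case it needs replacing.

5. Dispense into a plate and check that volumes agree within about 10%. Harvest dye to reveal leaks.

6. Count identical tritium aliquots spotted across a filter, collecting 10,000 counts each and aiming for a CV below 5%.

7. Harvest a uniform membrane and radioligand plate with scattered nonspecific and blank wells, aiming for about 10% CV or better in total binding. If a pattern appears, recount with the filter rotated where possible. Patterns that follow the filter implicate the harvester.

Finish by reproducing a known Kd, and flush with water after every run.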